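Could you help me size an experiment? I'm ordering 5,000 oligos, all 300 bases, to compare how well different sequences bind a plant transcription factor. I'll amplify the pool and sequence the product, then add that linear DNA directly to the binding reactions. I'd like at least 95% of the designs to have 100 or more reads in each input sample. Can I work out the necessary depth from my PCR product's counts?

Yes. Those counts would mislead if you were cloning the pool and recovering designs from colonies, because cloning can deplete many members of a balanced pool. You would then need frequencies from the plated transformants. Your binding reactions receive the amplicon itself, so its counts describe exactly the material you will sample.

Sequence the batch you will use, keeping extra PCR cycles to a minimum. Divide each design's count by the total assigned reads to get its frequency, p, and retain undetected designs as zeros.

With N assigned reads, a design's expected count is Np. Find the frequency at the fifth percentile of all 5,000 designs, and divide 100 by it for a starting value of N. Then simulate multinomial draws, raising N until at least 4,750 designs reach 100 reads in nearly every run. Divide by the fraction of reads you expect to assign, and use far more DNA molecules than reads.

If deep sequencing finds over 5% of the designs absent, replace the pool. Otherwise, book the depth you calculated.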